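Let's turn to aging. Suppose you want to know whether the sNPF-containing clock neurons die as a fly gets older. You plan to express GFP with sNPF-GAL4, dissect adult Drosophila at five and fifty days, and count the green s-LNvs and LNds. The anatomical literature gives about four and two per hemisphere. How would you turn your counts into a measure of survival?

You might divide by six and call the remainder dead. But there is an sNPF-GAL4 line that leaves most of these cells unlabeled in ordinary adults, even with a powerful reporter and antibody staining. With that line, you could diagnose massive degeneration in a healthy brain.

So get your own baseline before you age anything. Cross your driver to 40xUAS-mCD8::GFP and take about five young brains of the sex you will study. Fix them eight hours after lights-off, and stain for Timeless, PDF and GFP. Are the mushroom bodies bright? Good, your cross and GFP stain worked. Now find the clock neurons by their markers and ask how many are green. A PDF-positive s-LNv without GFP is plainly still there.

If nearly all the expected cells are green, confirm that with the reporter you will use, and keep the markers in at both ages. If few are, GFP cannot give you a survival count. In that case, count s-LNvs by PDF and validate a different driver for the LNds before starting your fifty-day cohort.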